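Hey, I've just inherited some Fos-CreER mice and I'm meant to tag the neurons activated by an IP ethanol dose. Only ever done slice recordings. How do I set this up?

I'd cross them to a Cre reporter such as Ai14, give ethanol followed by 4-hydroxytamoxifen (4-OHT), and look for red cells one to two weeks later. Active neurons make CreER, and 4-OHT lets it switch on the reporter permanently during a window of a few hours.

First find out which line you have. TRAP2 preserves Fos function and labels many regions better, while the original FosTRAP disrupts Fos and is kept heterozygous. Once the procedures are on your animal protocol, pilot with three or four adults per group.

- Handle the mice and give IP saline daily for five to seven days, because an unfamiliar injection induces plenty of Fos.
- Give 2 g/kg ethanol as 20% v/v in saline, which is about 0.32 mL for a 25 g mouse. Expect wobbliness and some cooling.
- Dissolve 4-OHT at 20 mg/mL in ethanol at 37°C, mix with oil (1:4 castor to sunflower is common), and evaporate the ethanol to leave 10 mg/mL. Evaporate thoroughly, or your controls get ethanol too. Use it that day, protected from light and free of crystals.
- Inject 50 mg/kg 4-OHT IP about 30 minutes after the ethanol as a starting point, then leave the mice undisturbed in their home cages. Avoid cage changes that day and the next.
- Include saline plus 4-OHT as your main control, and a couple of ethanol plus oil mice to measure leak. Run them together at the same time of day.

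The centrally projecting Edinger-Westphal nucleus responds strongly to ethanol, making it a good positive control, and the central amygdala is also worth checking. If labeling is sparse everywhere, suspect the 4-OHT preparation. If saline looks nearly as high as ethanol, habituate longer and try later 4-OHT, since the injection itself activates regions such as the central amygdala and the resulting CreER lingers for hours. Ethanol's response may fade too, so compare both groups at about three and five hours, and pick the delay where saline nears a 4-OHT-only baseline while ethanol stays high. Plain tamoxifen is cheaper, but its window of a day or so is too broad here.

The tdTomato is bright enough to patch without staining, so you can record tagged cells and their unlabeled neighbors in the same slice.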